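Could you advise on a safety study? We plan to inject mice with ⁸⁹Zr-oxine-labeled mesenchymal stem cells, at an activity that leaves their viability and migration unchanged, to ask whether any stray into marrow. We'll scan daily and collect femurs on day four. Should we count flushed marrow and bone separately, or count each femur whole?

Radiation damage is the usual worry, but your labeling dose takes care of that. I'm more concerned about locating cells by a marker that has had days to leave them. A durable marker goes on signaling wherever it ends up. In worms, a fluorescent probe for surface receptors follows them into the cell, so much of the apparent surface brightness probably comes from inside.

Some of your cells will die in the ordinary course of things, and their zirconium will circulate and settle in bone. Whole femurs would exaggerate marrow colonization and could raise a false safety alarm.

So count the two separately, and protect the scans as well. A killed-cell control would expose the background, but removing most of it takes deferoxamine, which gets released zirconium excreted, apparently without stripping live cells. Give 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily through the last scan. Keep one group without it to estimate the removable signal. True marrow homing should survive the treatment.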